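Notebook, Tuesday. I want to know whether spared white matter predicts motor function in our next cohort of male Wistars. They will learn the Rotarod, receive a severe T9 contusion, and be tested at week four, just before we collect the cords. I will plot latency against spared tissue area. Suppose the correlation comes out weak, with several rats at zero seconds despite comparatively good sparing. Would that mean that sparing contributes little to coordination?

I couldn't conclude that yet. Some rats with this injury never take hold of the rod, whether from reluctance or incapacity, and my plot would confuse them with rats that try and drop. I need a blinded grasp record beside each latency, with criterion and analysis rule settled beforehand. I'll calculate the correlation with and without the no-grasp zeros. If those rats succeed on a retry, or match rats that stay on in locomotor score, weight, pain and grip, I'll try treating persistent non-attempts as missing. Failing that, my main correlation keeps them.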